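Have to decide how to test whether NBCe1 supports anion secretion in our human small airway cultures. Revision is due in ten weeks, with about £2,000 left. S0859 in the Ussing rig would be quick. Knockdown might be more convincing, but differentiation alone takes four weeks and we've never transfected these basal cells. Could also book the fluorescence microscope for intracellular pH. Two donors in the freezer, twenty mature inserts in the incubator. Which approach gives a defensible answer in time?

I'd use the mature inserts for Ussing experiments backed by intracellular pH. That can defensibly show that sodium bicarbonate cotransport supports secretion. S0859 isn't selective for NBCe1, however, and a first knockdown leaves too little time for a repeat to be your main plan.

1. This week, thaw both donors and book the microscope. Allowing two weeks for expansion and four for differentiation gives you fresh inserts around week seven.
2. In weeks one and two, put twelve inserts in the rig, comparing S0859 with vehicle in bicarbonate and bicarbonate-free HEPES buffers, three per group. Add apical amiloride and then forskolin, both at 10 µM, followed by 30 µM basolateral S0859. Allow 10 to 15 minutes for a plateau, then finish with bumetanide and CFTRinh-172. The S0859 effect should largely disappear without bicarbonate.
3. In weeks two to four, use six inserts for BCECF imaging. Acid-load with a 20 mM ammonium pulse, wash into sodium-free bicarbonate buffer, then restore basolateral sodium with or without S0859. Include 10 µM EIPA to suppress sodium/proton exchange. Check beforehand that you can perfuse the basolateral side and focus on the cells.
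4. Use the last two for SLC4A4 qPCR, alongside SLC4A7, and staining for basolateral NBCe1.
5. Repeat the key comparisons in both donors in weeks seven and eight, leaving two weeks to write.

Allow roughly £900 for cultures, £600 for reagents and £500 for imaging, depending on local rates. If imaging proves awkward, prioritise the currents and localisation.

Knockdown becomes worthwhile if the reviewer explicitly demands genetic evidence. In that case, spend the imaging money on lentiviral shRNA with an experienced neighbouring lab, using two hairpins and a non-targeting control, and request an extension now.

Otherwise, show each donor separately and describe the result as "consistent with NBCe1", acknowledging that other isoforms may contribute.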